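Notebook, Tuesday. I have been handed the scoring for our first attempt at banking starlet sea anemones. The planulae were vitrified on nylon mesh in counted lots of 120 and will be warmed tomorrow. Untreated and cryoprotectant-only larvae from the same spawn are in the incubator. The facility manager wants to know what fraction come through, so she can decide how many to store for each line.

I should measure swimmer volumes against the untreated larvae before giving her a survival figure. Vitrified coral larvae can apparently split into pieces that pass for small, healthy larvae. I don't know that anemones do this, but their planulae are similarly built, and an accurate 120 won't stop me from counting one animal twice.

A day after warming, I'll film the dishes and tally only well-formed planulae making forward progress. Glancing at size won't do, because halving volume shortens a body by only about a fifth. I'll photograph around 100 per group, picked without favouring large ones, in flattened drops with a micrometer scale. From fitted ellipses, I'll get V = (4/3)πb²c, taking b as half the length and c as half the width. That shape is approximate, so I'll use it for relative comparisons.

If the warmed group's histogram sits well below both controls, I'll suspect splitting even with totals under 120. She will then get 100 × swimmers/120 labelled as an upper limit on whole-larva survival, together with the ratio of median volumes.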